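Activity tagging is meant to mark the mouse neurons that respond to a painful injection. Applied too soon, it also marks cells excited by handling and the needle, so saline controls light up and the contrast fades.

Psychologists inducing feelings of detachment often show their controls a nature video. Watched alone in dim light, the video itself produces some detachment, making the induction look weak. Both controls deliver part of the treatment.

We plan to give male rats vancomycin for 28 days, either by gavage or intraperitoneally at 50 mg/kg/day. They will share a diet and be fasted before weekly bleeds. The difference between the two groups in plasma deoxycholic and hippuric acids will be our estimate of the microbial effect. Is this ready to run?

The only baseline is itself a substantial intervention, and whatever it shares with the treatment will cancel. The injected rats correspond to the saline mice and the video watchers, so the estimate will probably be too small. Waiting helps with tagging, but no comparable delay is established here.

Revise the plan. Although poorly absorbed and mainly cleared in urine, vancomycin injected repeatedly this way lowers hippuric acid and secondary bile acids, including the class's familiar member deoxycholic acid, probably by reaching gut bacteria. Add untreated rats and a vehicle control for each route. Since hippuric acid falls by either route, also measure taurine-conjugated primary bile acids, whose rise tracks gut exposure more selectively. Even if these stay flat, check faecal drug and community composition before calling the injected group spared.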